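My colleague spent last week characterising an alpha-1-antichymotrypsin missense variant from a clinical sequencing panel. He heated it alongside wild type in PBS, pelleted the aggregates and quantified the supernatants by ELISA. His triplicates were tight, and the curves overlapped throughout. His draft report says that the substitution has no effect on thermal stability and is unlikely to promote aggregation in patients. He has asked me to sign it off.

The conclusion is premature, however tight the replicates. Cellular crowding promotes aggregation, and omitting it can make a destabilised variant resemble wild type. How often this occurs is unknown, so he should check directly.

He should heat both proteins in parallel in PBS and in PBS containing 30% Ficoll, then dilute to equal, low Ficoll levels before spinning. After normalising each series to its own unheated control, he should test whether the variant's midpoint falls further below wild type's in Ficoll. Until then, the report should say only that no difference was detected in dilute buffer.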